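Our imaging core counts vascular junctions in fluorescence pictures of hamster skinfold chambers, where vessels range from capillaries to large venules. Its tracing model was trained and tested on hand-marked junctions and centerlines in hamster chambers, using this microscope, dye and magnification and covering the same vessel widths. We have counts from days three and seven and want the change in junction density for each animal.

Write the reported count as A = T + F − M, where T is true junctions, F is false or repeated ones, and M is misses. F can dwarf T when a model trained on other kinds of pictures reads an unfamiliar thick vessel as a network, because every invented link creates junctions while adding little length. Here the model learned from, and was tested on, matching images with equally large venules, so that mismatch is absent. Use the counts normally: calculate D = A/area, then subtract each animal's day-three density from its day-seven density.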